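Paired pipette recording is meant to reveal which neurons are connected. In rat hippocampal slices it can find far fewer links than voltage imaging does, possibly because ATP and GTP escaping from the pipettes quieten the synapses.

Slow calcium indicators are meant to reveal occasional firing. Expressed heavily in the mouse dentate gyrus, they raise excitability and can provoke seizures that early and final checks miss. The indicators, and perhaps the pipettes too, can alter the tissue while appearing to work well, a problem that also concerns users of our plate service.

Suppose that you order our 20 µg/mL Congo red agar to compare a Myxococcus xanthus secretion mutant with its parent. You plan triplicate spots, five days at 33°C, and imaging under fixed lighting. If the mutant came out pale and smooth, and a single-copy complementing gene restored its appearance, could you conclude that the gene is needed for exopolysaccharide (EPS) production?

Every spot would show cells under prolonged exposure to a probe, with no unexposed culture to reveal its influence. Like the pipette solution or the indicator, the dye may affect its target, though here mainly in one strain. Poor growth would make you underestimate EPS.

You could therefore describe only the appearance. Congo red at this routine level can inhibit envelope mutants that make normal EPS, and complementation rescues that sensitivity too. To learn whether yours is affected, order matched dye-free plates and compare plating efficiencies in triplicate. Add separate plates with 50 µg/mL calcofluor white and 20 µg/mL trypan blue. Report dye sensitivity if survival falls, and reduced EPS only if several stains weaken where growth is comparable.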